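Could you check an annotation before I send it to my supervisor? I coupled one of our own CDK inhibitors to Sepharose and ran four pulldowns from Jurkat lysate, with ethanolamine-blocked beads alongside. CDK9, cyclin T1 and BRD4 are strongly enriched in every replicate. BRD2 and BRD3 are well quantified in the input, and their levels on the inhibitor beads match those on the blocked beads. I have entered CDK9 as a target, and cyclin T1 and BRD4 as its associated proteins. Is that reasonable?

Inhibitor beads collect both the proteins that bind the ligand and whatever those proteins hold. When BRD2, BRD3 and BRD4 rise together, as they do on various kinase inhibitors, they should be treated as putative direct binders through their bromodomains, even with CDK9 present. Your BRD2 and BRD3, however, were available in the lysate and stayed at background. Only BRD4, which has the C-terminal motif for recruiting CDK9-cyclin T, came down. Indirect capture explains that well, so send the table as planned, with BRD4 listed as a probable CDK9 partner.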